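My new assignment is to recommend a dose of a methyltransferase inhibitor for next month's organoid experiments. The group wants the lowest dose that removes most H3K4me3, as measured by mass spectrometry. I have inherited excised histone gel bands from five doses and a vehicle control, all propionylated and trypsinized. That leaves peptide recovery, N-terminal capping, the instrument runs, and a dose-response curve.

My curve depends on seeing an already scarce mark decline. Capping gel extracts with the solution recipe, 1% phenyl isocyanate for 60 minutes, would leave some peptide uncapped, and H3K4me3 might slip below detection at a misleadingly low dose. I cannot assume that waiting longer solves this. In the hood, I will give each 10 µl of buffered peptides (pH 8.5) 3 µl of fresh 5% (v/v) reagent in acetonitrile, followed by 90 minutes at 37 °C. Since the recipe has limited validation, I will first look for uncapped peptides in a practice band.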